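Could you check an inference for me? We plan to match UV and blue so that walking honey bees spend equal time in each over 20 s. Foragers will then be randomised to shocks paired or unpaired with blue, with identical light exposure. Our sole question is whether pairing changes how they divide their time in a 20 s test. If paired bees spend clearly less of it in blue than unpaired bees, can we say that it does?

Most people would worry that merely seeing blue reduces its appeal, but both your groups see it equally.

The subtler issue is that your score combines entering with staying, so contrary biases can offset each other inside it. That may well happen here. Equalising time leaves UV dim enough that roughly two thirds of bees go to blue first, with longer UV visits probably making up the difference.

To mislead you, however, that balance would have to be carried over to another measure, such as first choice, or to another trial length. You calibrate and test on the same measure over the same 20 s, and both randomised groups face the same lamps. Hidden starting biases cannot by themselves create a difference between them.

So yes, you can. Keep your time match, calculate each bee's share of the 20 s spent in blue, in UV and in neither, and compare the groups as planned.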